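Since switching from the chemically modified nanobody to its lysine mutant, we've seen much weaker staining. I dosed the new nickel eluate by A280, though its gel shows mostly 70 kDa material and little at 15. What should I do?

You're most likely adding far less nanobody than you think. A280 counts every protein in the eluate, so if the 15 kDa band is a tenth of the total, you're underdosing roughly tenfold. I'd clean up the prep before judging the mutation.

If this came from E. coli, the 70 kDa material is probably host protein such as DnaK, ArnA or GlmS, which often dominate nickel eluates when expression is poor. A nanobody oligomer is unlikely on a boiled, reducing gel, but check that the construct doesn't carry a fusion partner.

Run the eluate beside 0.25, 0.5, 1 and 2 µg of your old nanobody and estimate the concentration from the 15 kDa band alone. An anti-His blot will help confirm its identity. Then stain with both at matched nanobody concentrations, say 1 to 300 nM, with identical detection and a no-nanobody control.

- If staining recovers, it was the dose. Purify on a Superdex 75, pool the monomer and repeat the A280 with the calculated extinction coefficient and a matched blank, since imidazole can absorb too.
- If there's hardly any nanobody, confirm the plasmid sequence and check the soluble and insoluble fractions. Re-express overnight at 18 to 20°C in the periplasm or in SHuffle cells so the disulfide forms. Use less nickel resin and wash with 20 to 40 mM imidazole, since spare capacity collects contaminants.
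- If pure monomer still stains weakly, check detection first. Both versions need the same tag or comparable labelling, and an NHS dye could react with the new lysine and obstruct binding. Otherwise, compare affinities by BLI or ELISA, because lysine may not substitute even for a close mimic. If yours was made by adding a thiol to dehydroalanine, it's a D/L mixture, whereas encoded lysine is all L, and binding might depend on the D form or a subtly altered loop shape. If the mutant does bind more weakly, go back to the modified version.

If you need to stain in the meantime, desalt the eluate and dose by band intensity. Include a target-negative sample, especially if you label directly, because the contaminants will carry dye too.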